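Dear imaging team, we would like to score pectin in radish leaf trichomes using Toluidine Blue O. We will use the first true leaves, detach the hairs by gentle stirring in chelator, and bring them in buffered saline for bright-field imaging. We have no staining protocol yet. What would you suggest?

Your samples should arrive with their outer layers largely unbroken. Reagents can be slow to enter such material, so an early reading understates its contents. Coarse cellulose powders, for example, can give low sugar yields after a standard acid soak, probably because the acid has not finished penetrating.

Your dye could lag likewise in the hair wall, making pectin seem absent. Stirred Arabidopsis trichomes need about an hour, against five minutes for vortexed ones, probably because their walls are less damaged. Radish may differ, so we should check.

We suggest 0.01% dye in the dark for 5, 30, 60 and 120 minutes, alongside a vortexed control. Use a time after positives stop increasing, and suspect low pectin only if long staining and Ruthenium Red are both weak.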